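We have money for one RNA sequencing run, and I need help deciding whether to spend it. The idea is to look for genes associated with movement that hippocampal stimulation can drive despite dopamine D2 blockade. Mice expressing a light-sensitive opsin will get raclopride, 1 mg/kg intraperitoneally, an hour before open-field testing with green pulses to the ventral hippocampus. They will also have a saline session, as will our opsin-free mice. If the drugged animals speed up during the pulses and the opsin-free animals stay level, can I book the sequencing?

That result would be too little to book on. At this raclopride dose, mice move more during green pulses to the ventral hippocampus even when they have no opsin, whereas undrugged opsin-free mice do not. You could end up sequencing tissue to explain a response the opsin never produced.

Put both groups through raclopride and saline, three days apart in counterbalanced order, matching light power, timing and previous exposure. Subtract baseline from light-on distance per minute for every session. Avoid percentages, which the drug's low baseline inflates. Then calculate the opsin group's mean change minus the controls', with a confidence interval, separately for each treatment.

"But does anybody know why a mouse with no opsin would speed up?"

The cause is unsettled. Visible flashes might rouse a sluggish mouse, or drugged mice might grow more active as the session passes. Controls given the same drug and light schedule cover both possibilities, so your decision needn't wait for an explanation. Book the sequencing if the raclopride interval sits wholly above zero, and otherwise hold the money.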